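In mice with a disrupting cassette inserted into Sema6a, one class of retinal cell grows normal branches and seems not to need the gene. Deleting the gene stunts those branches. Some transcripts probably splice around the cassette. An obstacle can pass enough activity to mislead anyone who treats it as absolute.

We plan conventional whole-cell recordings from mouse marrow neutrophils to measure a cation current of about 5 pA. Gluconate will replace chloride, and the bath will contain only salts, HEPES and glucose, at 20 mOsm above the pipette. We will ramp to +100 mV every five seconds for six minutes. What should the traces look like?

Here too, a competing activity is obstructed and assumed to be zero, although a small remainder could rival the signal.

- The cassette corresponds to the hypertonic, chloride-free bath.
- Probable surviving gene function corresponds to surviving anion current.
- "These cells don't need the gene" corresponds to "this current doesn't need anions".

Expect an extra outward component that grows over minutes and exaggerates the cation current.

Its source is particular to this preparation: dialysis activates the neutrophil's volume-regulated anion channel even in shrinking cells, and gluconate permeates it. You need not delete anything to remove it. Use amphotericin perforated patch, or keep 100 µM NPPB in the bath after confirming that it spares your cation current. Follow pilot cells for all six minutes, then restore bath chloride, correcting junction potentials. With adequate block, outward current should not rise.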